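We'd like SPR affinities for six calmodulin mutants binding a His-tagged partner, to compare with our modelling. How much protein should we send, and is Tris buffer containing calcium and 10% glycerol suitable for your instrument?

Please send about 100 µg of the His-tagged partner and 0.5 mg of each calmodulin mutant, plus wild type as the reference. Tris and calcium are fine for binding measurements, but leave out the glycerol if you can, because small mismatches give large refractive index jumps.

1. Supply the partner at 0.5 to 1 mg/mL. We would immobilise it and flow the calmodulins over it, so that all seven are compared on the same surface.
2. Supply each calmodulin at about 100 µM (1.7 mg/mL), without a His tag and ideally after gel filtration. Calmodulin has no tryptophan and absorbs weakly at 280 nm, so measure concentrations carefully, as errors carry straight into the KD.
3. Exchange the calmodulins into one batch of 10 mM HEPES pH 7.4, 150 mM NaCl and 2 mM calcium chloride, and send 50 mL of it. We would add 0.05% Tween 20 for the run. Avoid phosphate, which precipitates calcium.
4. If the partner needs glycerol for storage, keep it, since it washes away after capture. If it needs glycerol throughout, we can match it in the samples and running buffer.
5. Ship frozen aliquots on dry ice, provided the proteins tolerate thawing, and include sequences, concentrations, a gel image and any expected affinity.

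We would start with wild type, then run duplicate concentration series spanning roughly 0.1 to 10 times each KD. Slow dissociation would call for single-cycle kinetics. A few millimolar EGTA usually regenerates calcium-dependent interactions and also provides a useful specificity control.

Chelators can strip nickel from an NTA chip, so anti-His antibody capture is my first choice. If the baseline drifts, we can amine-couple the partner, which requires a Tris-free sample, or use a biotinylated version on streptavidin. Mutants weaker than about 10 µM may need more material or ITC.

For comparison with your modelling, convert the results to ΔΔG using RT ln(KD mutant/KD wild type). At 25 °C, tenfold weaker binding is about 1.4 kcal/mol.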